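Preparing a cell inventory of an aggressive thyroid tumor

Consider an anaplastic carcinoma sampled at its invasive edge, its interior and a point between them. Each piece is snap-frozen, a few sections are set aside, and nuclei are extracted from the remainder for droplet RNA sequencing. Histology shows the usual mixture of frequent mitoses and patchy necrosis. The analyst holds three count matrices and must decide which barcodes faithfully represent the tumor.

Nuclei contain no mitochondria, so convention treats a mitochondrial share above 5% as a failed isolation. Where cell death belongs to the disease, however, high shares can mark real regions of the tumor. The conventional rule may then erase more than half of a block and understate its malignant content.

After correcting ambient RNA and removing doublets, require approximately 500 UMIs and 300 genes. **Allow mitochondrial transcripts to make up as much as half of each profile's UMIs.** Record what limits of 5%, 10% and 20% would cost each piece. Normalize with SCTransform, regressing out the mitochondrial share, and cluster. Subdivide any persistent high-share group and characterize it by lineage, proliferation and inferred copy number.

The tissue then decides what stays. A RIN of 7 or more is reassuring, while cleaved caspase-3 staining or a sharply outlined mitochondria-rich area in spatial data gives firmer support. Low-complexity groups of no recognizable type are removed.

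Because this generous limit has never been optimized, conclusions should be rechecked with the group excluded. Healthy thyroid can still be filtered strictly.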